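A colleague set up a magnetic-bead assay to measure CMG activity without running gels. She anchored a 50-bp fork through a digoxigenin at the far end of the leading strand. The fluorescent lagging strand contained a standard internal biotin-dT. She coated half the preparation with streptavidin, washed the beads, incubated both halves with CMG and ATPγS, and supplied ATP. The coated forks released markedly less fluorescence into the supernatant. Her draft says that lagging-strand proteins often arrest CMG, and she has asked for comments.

The draft's conclusion does not yet follow. A fork that never acquired CMG stays on the bead just as a stalled one does. Coating a short fork beforehand can roughly halve unwinding, most likely by interfering with loading. Whether that happens on these beads is unknown, and reversing the additions will test it.

The essential repeat begins with uncoated, anchored fork at about 5 nM, incubated with 50 nM CMG and 0.1 mM ATPγS at 37°C for two hours. She should then saturate it with the blocking protein, using conditions established by a pilot gel shift, with 5–10 minutes as a first guess. Next come 2.5 mM ATP and excess free biotin for 10 minutes at 30°C. Coated-first and uncoated beads belong in the same run. Recovery of the signal with late addition would place the defect at loading.

She should also switch to traptavidin or a PEG4 linker. Streptavidin is stable on single strands but leaks from this site in duplex DNA, so some forks may present no obstacle. A helicase-free biotin challenge of the duplex, at assay temperature and duration, will show on a gel whether the replacement holds.

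For the bead readout, she should stop with EDTA, collect the supernatant and subtract release without ATP. SDS could disrupt the antibody anchor. A separate aliquot should receive 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, then run unheated on a native gel. Bypass should give a fluorescent strand still bearing protein, with the same shifted fraction whether or not free biotin was included. A fork blocked on the leading strand should unwind poorly.

To claim even a temporary arrest, she needs timed samples with competitor added at the ATP step. Any remaining lag calls for melting curves with and without protein, since duplex stabilization could explain it.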